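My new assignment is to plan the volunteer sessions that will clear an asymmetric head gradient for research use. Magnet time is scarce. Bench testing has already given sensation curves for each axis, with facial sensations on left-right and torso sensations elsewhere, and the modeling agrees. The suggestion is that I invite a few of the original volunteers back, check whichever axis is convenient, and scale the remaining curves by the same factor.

A shared factor assumes the axes transfer alike, but left-right can lose about twice as much as the others. Its threshold is especially sensitive to age and depth, gaining maybe 20 mT/m for each centimeter footward. Returning volunteers would also bring any age bias back with them.

So left-right gets my magnet time, with 20–30 people covering our intended ages, young adults included. I need the real RF coil, the deepest insertion we use, and a localizer showing each glabella's offset from isocenter. I will approach first sensation at several rise times, refine it, and note its location. Since that slope has only one coil behind it, I will also test 2 and 4 cm outward.

Keeping those who feel nothing, I will fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, where τ and G are zero-to-peak rise time and amplitude and φₖ are mean-centered age and offset. Solving logit(P) = 0 for G gives the level half will feel. I will anchor our limits to that value at our participants' ages and full depth.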